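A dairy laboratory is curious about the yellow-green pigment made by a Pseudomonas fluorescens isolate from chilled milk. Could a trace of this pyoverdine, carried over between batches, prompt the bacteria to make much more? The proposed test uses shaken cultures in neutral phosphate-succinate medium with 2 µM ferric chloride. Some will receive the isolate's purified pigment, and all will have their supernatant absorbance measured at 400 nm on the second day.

**1. Why could this test miss a real stimulation?**

The control could already be producing heavily. In Pseudomonas putida GB-1 in this medium, 2 µM FeCl3 induces pyoverdine synthesis, whereas fresh 2 µM FeSO4 does not. Cultures given 10 µM of their own pigment end between those two controls, so the ferric comparison shows only repression.

**2. How should the laboratory choose its iron source?**

Whether the milk isolate shares this response is unsettled, so treat the salt as a variable. Grow triplicates for two days without added pigment, using no iron, 2 µM FeCl3 or fresh 2 µM FeSO4. Measure OD600 and supernatant A400, and select the salt that supports good growth with negligible pigment. Should neither qualify, remake the stocks and titrate iron to the lowest repressing dose.

**3. Which comparison then answers the carryover question?**

Ferrous sulfate is the likelier choice. With that baseline low, supply 0, 1 and 10 µM pyoverdine, convert A400 using ε = 19,000 M⁻¹ cm⁻¹, and subtract each dose. Score stimulation as production above the undosed cultures in fresh 2 µM FeSO4.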